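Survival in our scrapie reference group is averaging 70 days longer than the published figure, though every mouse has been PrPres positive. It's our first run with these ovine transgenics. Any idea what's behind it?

Most likely your inoculum has a lower effective titre than the published one. A dilute dose can lengthen incubation considerably while still infecting every mouse, so all being positive doesn't rule it out. Compare the source, homogenate concentration, volume, route and any heat treatment with the paper. A different brain carrying the same strain can easily differ in titre.

Next is passage history. If the published figure came from material already passaged in that line and yours came straight from sheep, a longer first passage is expected, especially if the donor's PrP genotype differs from the transgene. Ask the supplier exactly what you were sent.

Then check the mice. Ovine lines differ in allele and expression level, and hemizygotes are usually much slower than homozygotes. Confirm the line and check zygosity by qPCR on stored tissue. Also compare endpoints, because time to first signs can be weeks shorter than time to cull, and make sure you're both counting from inoculation. Endpoint alone would struggle to explain 70 days in a fast line.

The quickest start is to plot the individual survival times with the paper's methods beside you. One or two stragglers pulling up the mean suggest uneven inoculation, a broad late spread suggests low titre or incomplete adaptation, and two clusters suggest mixed zygosity. A tight group shifted late points more towards expression level or endpoint. Run a few brains beside the reference material too, and compare lesion profiles if you have fixed tissue, to check that the strain looks right.

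If the phenotype matches and the mice are correct, I'd use your own group as the comparator for this run and report the difference. If it remains unexplained and matters, ask the originating lab for their titred stock or do a second passage. Shortening towards the published figure would support titre or adaptation as the cause.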